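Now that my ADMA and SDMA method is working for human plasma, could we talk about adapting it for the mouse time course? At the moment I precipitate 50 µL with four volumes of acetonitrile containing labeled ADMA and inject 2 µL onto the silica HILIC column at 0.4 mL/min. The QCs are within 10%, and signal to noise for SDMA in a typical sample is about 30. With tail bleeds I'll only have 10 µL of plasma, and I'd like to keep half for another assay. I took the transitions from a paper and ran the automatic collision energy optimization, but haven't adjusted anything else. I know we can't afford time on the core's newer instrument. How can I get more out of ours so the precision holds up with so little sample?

You may need little extra sensitivity, because you currently inject only 2 µL out of 250. Precipitating 5 µL of plasma with 20 µL of acetonitrile gives the same concentration. The challenges are handling those volumes and the often lower SDMA in mice, so I'd scale down and tune the source for extra margin.

The untouched source settings are your likeliest free gain. Tee standard into the LC flow at 0.4 mL/min, using the composition at which the analytes elute. Optimize gas temperature and flow, nebulizing gas, probe position, spray voltage and cone or declustering voltage, then confirm with plasma extracts, judging by signal to noise. Set dwell times as long as possible while keeping 12 to 15 points across each peak. If your probe is unheated, also scan for m/z 244, since high nebulizing gas and LC flow push some amines into their acetonitrile adduct. Yours may not form it, but if it dominates despite strong drying, lower those flows or try it as the precursor, with the internal standard's matching adduct.

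Next, try injecting 4, 6 and 10 µL. An extract in 80% acetonitrile suits HILIC, so 5 µL will probably work, provided peak shape and suppression remain acceptable. Also compare transitions: 203 to 46 is selective for ADMA and 203 to 172 for SDMA, while the shared 203 to 70 is often stronger but requires chromatographic separation.

If larger injections work, add 5 µL of plasma to 5 µL of aqueous internal standard, then precipitate with 40 µL of acetonitrile in a small conical tube. Spin at about 15,000 g for 10 minutes, transfer 30 µL to a tapered insert and cap promptly. Injecting 4 µL matches your present load, and the pellet is easier to avoid. Use a calibrated low-volume pipette, since the internal standard cannot correct plasma pipetting errors, and aliquot before freezing.

Before the study, run six separate preparations of pooled mouse plasma on three days, plus a low QC and a parallelism check, aiming for CVs within 15%. If repeat injections are tight but preparations scatter, work on pipetting. If only SDMA scatters, add labeled SDMA. If signal is still limiting, dry the supernatant and reconstitute in 15 µL of mobile phase.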